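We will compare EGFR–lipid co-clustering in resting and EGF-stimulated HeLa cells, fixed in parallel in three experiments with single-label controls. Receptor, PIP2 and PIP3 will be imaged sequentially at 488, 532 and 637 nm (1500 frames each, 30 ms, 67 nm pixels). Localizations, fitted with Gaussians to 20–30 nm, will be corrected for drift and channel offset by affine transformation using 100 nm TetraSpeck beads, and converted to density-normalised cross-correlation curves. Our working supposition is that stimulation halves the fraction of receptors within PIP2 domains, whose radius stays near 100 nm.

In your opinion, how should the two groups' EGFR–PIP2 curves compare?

Sequential imaging raises the question of whether residual drift or channel offset could distort the overlap. Each channel takes only 45 seconds, and bead-based correction should leave errors of roughly 10–20 nm. Combined with 20–30 nm localization precision, this slightly rounds off the correlation peak for domains 200 nm across. Errors would need to approach the domain radius to obscure it, and both groups undergo the same correction, so registration should not change the comparison.

Density normalisation makes a random arrangement give a value of one, regardless of receptor numbers. The excess above one reflects receptor enrichment in PIP2 domains, while the decay distance reflects domain size. Provided the domains cover a small and similar share of the membrane in both groups, that excess scales approximately with the fraction of receptors inside them.

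Both curves should therefore peak at short distances and approach one over the same range, roughly 100–200 nm, with the stimulated curve rising about half as far above one. A resting peak of 3, for example, would fall to about 2.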